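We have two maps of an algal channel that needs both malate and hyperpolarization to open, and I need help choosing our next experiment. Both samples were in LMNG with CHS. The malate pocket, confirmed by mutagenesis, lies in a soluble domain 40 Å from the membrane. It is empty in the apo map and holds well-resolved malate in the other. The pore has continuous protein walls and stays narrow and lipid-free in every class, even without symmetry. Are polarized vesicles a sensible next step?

Ordinarily one blames the missing membrane potential, which can mislead if cholesteryl hemisuccinate (CHS) has taken the ligand's place. That happens mainly where its sterol can lodge in a lateral opening and extend its succinate to the binding arginines. Your pocket is far beyond that reach, and it goes from empty to malate-filled as it should. With no side openings or lipid plug either, there is no reason to repurify on this account. Yes, move to vesicles.

First, reconstitute the channel and confirm malate-dependent activity. Next, set up an ion gradient that gives an activating potential, allowing for the protein's orientation, and check with a dye that it lasts long enough for freezing. Image with and without malate, both with and without the potential, so that you can separate the contributions of bilayer, ligand and voltage. Classify those datasets with equal care and compare their pore radii. Finally, assess any widened state through permeation simulations and recordings from mutants.

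Your present result is that malate binds without detectably opening the pore in this detergent mixture at zero voltage.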